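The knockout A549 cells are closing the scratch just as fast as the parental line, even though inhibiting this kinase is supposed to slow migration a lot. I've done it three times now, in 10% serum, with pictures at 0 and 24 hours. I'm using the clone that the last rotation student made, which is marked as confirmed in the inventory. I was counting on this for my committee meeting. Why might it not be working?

My first suspicion is that the clone still makes active kinase. "Confirmed" may only mean an indel was seen, and A549 can carry extra gene copies, so an intact or in-frame allele is easily missed. Even a frameshift, if just after the start codon, may leave a little protein made from a later in-frame ATG, so don't dismiss a faint band as background. Find the original data, sequence across the cut, and blot with an antibody against the kinase domain or C-terminus, plus a phosphorylated substrate if possible. If activity remains, use another clone or a fresh pool targeting the kinase domain.

The assay could also hide a difference, because 24 hours in 10% serum lets division fill the gap, and if both wounds have closed you've missed the window. Use 0.5 to 1% serum and image marked positions at 0, 6, 12 and 24 hours.

Otherwise, the clone may have adapted, or the inhibitor may slow migration through another target.

The quickest way to separate these is to scratch both lines with and without inhibitor in low serum while you run the blot. If only the parental slows, the knockout has probably compensated. If both slow, you have residual kinase or an off-target drug effect, and the blot should tell you which. If neither slows, check the dose and whether A549 depends on this kinase.

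Order siRNA now as your fallback, since it takes about a week and leaves little time for adaptation. That comparison would make a good committee slide whichever way it falls.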